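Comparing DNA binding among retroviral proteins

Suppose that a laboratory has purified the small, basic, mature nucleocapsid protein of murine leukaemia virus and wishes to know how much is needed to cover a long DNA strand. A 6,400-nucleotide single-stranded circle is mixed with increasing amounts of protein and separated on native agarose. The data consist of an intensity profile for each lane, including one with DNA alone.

Mobility depends on shape as well as mass and charge. By bridging distant segments, a protein can collapse an open coil into a particle that migrates faster than naked DNA. Counting only retarded material would miss this complex and could mistake the onset of aggregation for the onset of binding.

Keep the circles dilute, at 1 ng/µL (about 3 µM nucleotides), in 100 mM NaCl and 1 mM magnesium at pH 7.4. Titrate through one protein per 8–10 nucleotides, allowing 30 minutes at 37 °C. Plot migration relative to free DNA against protein concentration.

Progressive acceleration indicates compaction, which should peak near saturation. A discrete slow band suggests coating with little compaction. Trailing smears and filled wells suggest that particles have fused, a separate process favoured by high concentration, surplus protein, low salt, absent magnesium and linear templates.

These expectations rest chiefly on HIV-1 NCp7, and even its precursor NCp15 retards DNA. For the murine protein, determine the thresholds afresh, test whether diluting both partners favours a fast band, and confirm compact particles by atomic force microscopy.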